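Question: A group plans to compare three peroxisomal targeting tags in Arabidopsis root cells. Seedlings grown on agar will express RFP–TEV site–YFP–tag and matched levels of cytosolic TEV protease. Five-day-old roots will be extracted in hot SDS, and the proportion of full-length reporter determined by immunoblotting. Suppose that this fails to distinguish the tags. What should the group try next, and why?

Model answer: The assay equates being inside an organelle with being protected. If the organelle accepts folded complexes, however, a degrading enzyme may be admitted on its own substrate, so that successful delivery is scored as failure.

In yeast, this probably explains why blots can miss large differences between peroxisomal tags. Plant peroxisomes also import folded proteins, so the same undercounting should be suspected, though it is not established here. The group should not yet call the tags equivalent.

They should next image live roots to locate RFP, which is trapped in the cytosol by a cut before import but retained in the peroxisome after a later one. YFP identifies the organelles. The ratio B of mean peroxisomal to cytosolic RFP, with background removed, gives the imported fraction as Bv/(Bv + 1 − v).

Here v must be measured in the root cells, as peroxisomal volume divided by peroxisomal plus cytosolic volume, leaving out the large vacuole. Imported fractions well above the intact fractions would support cleavage after entry, and the tags should be ranked by the imaging values.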